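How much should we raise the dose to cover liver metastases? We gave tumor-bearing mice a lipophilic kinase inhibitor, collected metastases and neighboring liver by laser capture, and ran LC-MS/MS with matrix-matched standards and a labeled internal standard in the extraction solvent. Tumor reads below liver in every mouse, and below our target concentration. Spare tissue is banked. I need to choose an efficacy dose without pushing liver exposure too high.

Both concentrations come solely from microdissected sections, and your standards entered only at extraction. They cannot reveal earlier losses or unreleased drug, which can differ enough between tissues to reverse their order. Your tumors might already be covered.

Before changing the dose, homogenize liver and well-trimmed metastases from those same mice. For each tissue separately, calculate f as the geometric mean of the per-mouse laser-capture/homogenate ratios. Divide each reading by its tissue's f, propagate the uncertainty, and base the dose on those corrected exposures.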